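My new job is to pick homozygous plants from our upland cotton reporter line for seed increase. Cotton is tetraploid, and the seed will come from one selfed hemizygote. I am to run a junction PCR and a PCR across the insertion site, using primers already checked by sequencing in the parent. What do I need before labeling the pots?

The parent's read cannot vouch for its offspring. At one Camelina insertion site, primers that read correctly in hemizygotes amplify an equally long related locus in homozygotes, disguising them. I shouldn't assume cotton is exempt.

I'll test at least twelve carriers, expecting about a third to lack the flanking band. If few do, I'll sequence both products from each two-band plant and compare their genomic portions. Consistent mismatches mean I redesign the primers. If every carrier reads on target, I'll suspect the insertion is abnormal and request another line.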